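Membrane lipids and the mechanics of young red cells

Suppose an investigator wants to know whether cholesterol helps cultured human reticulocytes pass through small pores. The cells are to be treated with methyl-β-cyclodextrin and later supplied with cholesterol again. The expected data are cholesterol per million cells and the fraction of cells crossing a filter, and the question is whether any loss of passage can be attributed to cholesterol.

Content values come from pooled cell extracts, which erase all information about where cholesterol sat, whereas passage values come from intact cells deforming. The two can therefore disagree. In mature human red cells, add-back can replenish cholesterol completely while cholesterol-enriched rim domains and filterability fail to return.

For reticulocytes, take both measurements on untreated, depleted and replenished cells, and on controls given a content-neutral cyclodextrin–cholesterol mixture. Poor passage in those controls calls for checking reagents and handling. With normal controls, accept rescue when both values regain untreated levels. If only content does, report that and keep cholesterol under consideration.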